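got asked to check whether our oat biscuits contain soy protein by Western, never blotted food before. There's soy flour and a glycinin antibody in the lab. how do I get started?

Start with a pilot blot comparing your biscuits with a known soy-free oat biscuit, both plain and spiked with your soy flour. Spikes of 1%, 0.1% and 0.01% by weight, made by serially mixing ground crumbs, will show roughly how little you can detect. Check that the antibody recognizes denatured glycinin.

Grind several biscuits finely, defat twice with ten volumes of cold acetone, and air dry in a fume hood. Baking makes proteins poorly soluble, so extract 100 mg in 1 mL of 50 mM Tris pH 8, 2% SDS and 50 mM DTT. Shake for an hour at room temperature, spin at 15,000 g for ten minutes, then heat the supernatant in sample buffer at 95 °C for five minutes. Spinning first keeps the starch from turning to paste. Extract the soy flour last, well away from the samples, since its dust causes false positives.

Run 10 to 15 µL of each biscuit extract on a 12% gel, with soy flour extract diluted 1:100 and 1:1,000 beyond an empty lane. Transfer to 0.2 µm PVDF, check with Ponceau, and block for an hour in 3% BSA in TBST. Use the primary overnight at 4 °C at the datasheet dilution, or 1:1,000, followed by HRP secondary at 1:10,000 for an hour and ECL, washing three times after each antibody.

Expect glycinin's acidic chains near 35 kDa, its basic chains near 20 kDa, or both. Matching bands that are absent from the soy-free biscuit indicate soy. If the flour works but the spikes are blank, improve extraction or load more before trusting a negative.

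Report a blank as "not detected", bearing in mind that unbaked spikes overstate your sensitivity. If this is for allergen labelling or a customer complaint, use a soy ELISA validated for baked foods or an accredited lab, because a Western can miss relevant traces.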